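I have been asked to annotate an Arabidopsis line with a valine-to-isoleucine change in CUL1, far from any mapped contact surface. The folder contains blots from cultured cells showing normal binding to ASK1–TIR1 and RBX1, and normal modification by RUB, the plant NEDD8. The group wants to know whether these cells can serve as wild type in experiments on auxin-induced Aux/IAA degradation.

None of these blots shows substrate capture. Even a mild, remote cullin change can apparently weaken it and impair degradation while assembly looks normal. I will briefly block the proteasome in variant and wild-type cells, add equal auxin, pull down TIR1, and compare Aux/IAA recovered per TIR1. Separately, I will deplete CUL1 and the auxin receptors in turn. If effective depletion raises Aux/IAA only in wild-type cells, the variant pathway is probably already inactive. The precedent is a single human variant, so my annotation must wait for these measurements.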